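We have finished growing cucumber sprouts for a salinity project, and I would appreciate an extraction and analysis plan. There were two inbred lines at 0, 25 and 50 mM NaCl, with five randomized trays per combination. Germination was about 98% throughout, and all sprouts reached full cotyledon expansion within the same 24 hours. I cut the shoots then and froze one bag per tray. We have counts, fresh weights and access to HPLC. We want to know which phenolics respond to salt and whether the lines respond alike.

One bag per tray is the right sample here. Combining a tray's sprouts causes trouble when they reach the harvest stage in waves, perhaps a week apart. Early and late sprouts can then differ chemically more than the treatments do, and react differently to salt, so they must be collected separately and analyzed as cohorts. Yours were all ready within a day, including the salted ones. You have no late group, and an ordinary factorial analysis will serve.

1. Freeze-dry each bag, record its dry mass and grind the whole contents, so that a subsample represents the tray. Store the powders cold, dry and dark.
2. Extract about 0.1 g of each, holding solvent, volume and time constant. Spread the treatments across extraction batches so that a batch difference cannot resemble a salt effect.
3. Inject the extracts in random order with calibration standards, blanks and a repeated quality control sample to reveal drift.
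4. Express each compound per gram of dry tissue, and sum the compounds within each chemical class. Average any repeat injections, leaving thirty independent values per compound, one for each tray.
5. Fit a two-way ANOVA with salt, line and their interaction. The interaction tests whether the lines respond alike. You need no random tray term, because each tray appears only once.
6. Inspect the residuals, and take logarithms if their spread grows with the mean. Compare each dose with its own line's control, and control the false discovery rate across compounds.
7. Report effect sizes with confidence intervals, together with dry mass per shoot, since reduced growth can raise a concentration without raising the amount in each plant.

State in your methods that all sprouts reached the harvest stage within 24 hours, so readers can see why a single composite represents each tray.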